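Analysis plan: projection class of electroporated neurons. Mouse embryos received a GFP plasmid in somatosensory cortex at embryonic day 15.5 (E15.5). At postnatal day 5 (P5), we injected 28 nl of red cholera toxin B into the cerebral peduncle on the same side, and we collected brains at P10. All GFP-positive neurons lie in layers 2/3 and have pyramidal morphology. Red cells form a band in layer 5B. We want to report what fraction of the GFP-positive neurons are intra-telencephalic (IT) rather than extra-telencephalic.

We will score GFP-positive neurons without peduncle tracer as IT.

That rule fails when a cohort includes early-born, deep-layer neurons. Small peduncle injections mainly label cells born at E13.5 and miss nearly all those born at E12.5, which also lack callosal labeling. Counting them as IT can reverse the apparent birth order. Such cohorts need positive identification by saturating the corpus callosum with tracer at P5, before transient axons are pruned.

Our cells, however, were labeled at E15.5 and all lie in layers 2/3, where pyramidal neurons are IT. The missed deep-layer population cannot enter this count, so the existing material is sufficient.

We will confirm each injection site, draw layer boundaries from a nuclear stain, and score every GFP-positive neuron in evenly spaced sections for red tracer. Apparent double labeling will be inspected in single optical planes. For each animal, the IT fraction will be tracer-negative GFP neurons divided by all GFP neurons. We will report individual values and their mean, treating the animal as the replicate.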